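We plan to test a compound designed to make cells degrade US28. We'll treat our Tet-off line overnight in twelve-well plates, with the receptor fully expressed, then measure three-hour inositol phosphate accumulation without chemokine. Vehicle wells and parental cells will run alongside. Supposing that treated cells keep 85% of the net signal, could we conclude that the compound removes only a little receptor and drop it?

Best answer: You would be inferring the amount of something from an output several steps downstream. Such outputs often reach their maximum with much of the input to spare, so heavy losses barely register. Worms with badly impaired transmitter release, for instance, can still give normal peak calcium signals in muscle, probably because the muscle becomes more excitable.

The mechanism differs, but your inositol phosphate reading is as poor a gauge as that peak. It will understate degradation, and you could discard a compound that removes well over half its target.

US28 acts as if it had a large receptor reserve with no ligand present, probably because a little of it nearly saturates the pathway. Expect about half the signal to survive a loss of over 90% of the protein. Judge degradation directly, by blotting treated lysates beside a dilution series of vehicle lysate at several exposures. To relate protein to function, measure both across zero and 1–1000 pg/ml doxycycline, subtracting parental background. Even if the band disappears, keep measuring activity, since undetectable US28 can still signal strongly.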